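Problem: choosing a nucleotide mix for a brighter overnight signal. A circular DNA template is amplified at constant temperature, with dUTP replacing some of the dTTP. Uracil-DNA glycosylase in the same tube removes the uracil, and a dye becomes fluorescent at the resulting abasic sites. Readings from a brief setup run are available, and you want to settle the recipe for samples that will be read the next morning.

Start near 1% dUTP, even if the setup run favors more. Uracil-rich reactions lead for roughly 100 minutes, but those below about 2% finish brighter, so early readings select the wrong overnight mix.

Prepare 0, 0.5, 1, 2, 10 and 100% dUTP, holding dUTP plus dTTP constant. Follow fluorescence until morning, subtract the 0% signal, and keep the mix that is brightest at your actual reading time. Evidence for this reversal is limited to one template and dye, so let your own curves establish the crossing time and the gain.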